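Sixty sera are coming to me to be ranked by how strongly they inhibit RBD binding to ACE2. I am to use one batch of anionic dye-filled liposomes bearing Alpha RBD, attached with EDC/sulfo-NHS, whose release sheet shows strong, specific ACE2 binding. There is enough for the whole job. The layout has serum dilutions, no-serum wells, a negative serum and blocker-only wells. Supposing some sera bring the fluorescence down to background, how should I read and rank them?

What matters here is that every well gets the same conjugate, made from one protein and already shown to bind ACE2. Only the serum changes.

Direct coupling would worry me if I were comparing RBD variants, since it can erase the signal of one functional variant and leave a close relative working. For that job I'd attach them all through a matching biotinylated C-terminal Avi-tag. But whatever coupling did to this Alpha batch is common to all sixty samples and to the no-serum reference, so it can't account for differences between sera. I have no reason to retag anything or add a test of the free protein.

I'll subtract the blocker-only background from each reading and calculate percent inhibition as 100 × (1 − signal with serum / signal without serum). Then I'll fit each dilution curve and find the dilution giving half inhibition. A serum that takes the fluorescence to background is inhibiting strongly at that dilution, and the sera that maintain half inhibition at the greatest dilutions go at the top of my list.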